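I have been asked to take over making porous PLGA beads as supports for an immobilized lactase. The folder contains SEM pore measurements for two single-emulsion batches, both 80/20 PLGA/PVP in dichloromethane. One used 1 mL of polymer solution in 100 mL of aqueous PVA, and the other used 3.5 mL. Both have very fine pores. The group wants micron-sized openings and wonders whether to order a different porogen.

Two similar sets of images can come from opposite sides of a peak. These batches sit at 1% and 3.5% oil to water, and I would expect fine pores from both. Micron-scale pores belong to the narrow stretch around 2–2.5%, which nobody here has sampled. Perhaps quick hardening traps tiny PVP domains and slow hardening lets PVP leave, though that explanation is untested.

My instinct would have been to stay under dichloromethane's solubility of about 1–1.5%, but that would put me on the low side again. Nor can I count on etching to save the old beads.

I will start with 2 mL per 100 mL, at 200 g/L total polymer, and bracket it with 1.5, 2.5 and 3 mL. The bracket matters because support for the window is slim and our grades may behave differently. Every batch gets identical homogenization, overnight evaporation, freeze-drying and washing. Then I will check for leftover PVP by FTIR and measure several beads from each. The new porogen can wait, especially as I could not assume the same window for it.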